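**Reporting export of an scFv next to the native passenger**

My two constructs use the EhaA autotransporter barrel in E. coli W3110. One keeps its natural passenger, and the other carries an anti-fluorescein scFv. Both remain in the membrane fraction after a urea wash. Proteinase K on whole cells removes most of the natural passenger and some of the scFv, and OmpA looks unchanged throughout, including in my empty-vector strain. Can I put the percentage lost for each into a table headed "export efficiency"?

That table could credit the scFv with export that never happened. Folded cargo can destabilize the envelope and be digested inside the cell. OmpA is a poor alarm for this, possibly because it is anchored, and it can persist while soluble periplasmic proteins are almost halved. Your urea wash establishes barrel insertion only.

Measure SurA in the treated and untreated samples of each expressing strain. Do not borrow the baseline from the empty vector or the natural passenger, as either may leak far less than the scFv strain.

Then tabulate the fraction of fusion left (F) beside the fraction of SurA left (S). An F indistinguishable from S means "exposure not demonstrated." An F clearly under S supports exposure, roughly 1 − F/S, provided internal cargo and SurA are lost alike. That formula has not been validated, so with poor SurA retention, stay qualitative and try digesting on ice for 60 minutes.

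Finally, check your interpretation by immunostaining cells without permeabilizing them, including a displayed control and a periplasmic one.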